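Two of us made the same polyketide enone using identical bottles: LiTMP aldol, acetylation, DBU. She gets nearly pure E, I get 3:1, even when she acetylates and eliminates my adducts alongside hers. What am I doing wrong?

My first suspect is that your enolate gets warmer than hers. With LiTMP and ketones like yours, enolizing above about −30 °C can give substantial Z enone two steps later, even if you recool before adding the aldehyde. Her elimination of your adducts clears the later steps.

The mechanism is uncertain, but warming may change enolate geometry or aggregation and hence the syn/anti mixture, and the diastereomeric acetates need not converge on E. Compare your crude aldol proton spectra. The carbinol proton usually couples to the alpha proton at 7 to 9 Hz for anti and 2 to 5 Hz for syn.

Make the base at 0 °C with freshly titrated butyllithium, cool it fully, and combine it dropwise with precooled ketone, matching her equivalents and order of addition. Stir for 30 minutes at −78 °C, warm only to −50 °C internally for 20 minutes to complete deprotonation, and recool to −78 °C.

Next is aldolate equilibration through a long hold or a warm quench. Add the aldehyde slowly, match her reaction time, and quench with acetic acid in THF before lifting the flask from the bath. Finally, if your crude ratios match, she may be removing a diastereomer on the column that you keep, so compare which fractions you pool.

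To separate the first two causes, run side by side with thermocouples in the flasks and trap a little of each enolate with TMSCl. Different silyl enol ether ratios implicate enolization, while matching ratios and temperatures point to the addition or quench. Carry both runs through elimination before judging them. Watch each other, too, as a brief lift from the bath rarely reaches the notebook.

If the difference persists, separate the adducts and eliminate each on a few milligrams to find which to carry forward. Your existing enone may be recoverable by chromatography or, if it tolerates it, isomerization with catalytic iodine.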